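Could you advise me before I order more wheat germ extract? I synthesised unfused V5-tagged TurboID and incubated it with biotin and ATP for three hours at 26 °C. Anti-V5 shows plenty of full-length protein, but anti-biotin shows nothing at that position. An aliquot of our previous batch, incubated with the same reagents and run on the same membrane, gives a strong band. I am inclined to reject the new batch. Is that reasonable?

Yes, set it aside. A missing self-biotinylation band misleads when the enzyme is unfused AirID, which stays undetectably labelled while active and has to be tested on another protein. Your enzyme is TurboID. It was selected for self-labelling, and three hours is ample, so the blank is good evidence of poor activity.

Your controls cover the main alternatives. The V5 signal shows that the protein was made, and the older batch shows that the biotin, ATP and detection work. I would proceed as follows.

1. Repeat the incubation once with matched amounts of both batches to exclude a pipetting slip. Include a no-template reaction to identify the extract's own biotinylated proteins.
2. If the new batch is still blank, sequence its template and review how the protein was handled and stored.
3. Synthesise it again from a verified template and run the same check.

Accept the replacement when it shows a clear biotin band that lines up with the V5 band and is comparable to your older batch.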